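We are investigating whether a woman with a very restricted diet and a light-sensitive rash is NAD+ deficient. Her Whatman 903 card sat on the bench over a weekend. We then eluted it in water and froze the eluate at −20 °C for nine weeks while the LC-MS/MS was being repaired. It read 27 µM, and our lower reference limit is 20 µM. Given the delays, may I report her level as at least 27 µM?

Please report it as inconclusive, because she could still be deficient. The weekend probably lowered her NAD+, but weeks in frozen water can raise it to between about one and a half and nearly three times its starting value. No later treatment or fixed correction recovers the original level.

Take another sample on a guanidinium-coated card, extract promptly, and add acetonitrile to 67% before any freezing. This effect is poorly characterised in patients, so also measure immediately extracted blood. Tell her clinician that the present number should not delay treatment.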